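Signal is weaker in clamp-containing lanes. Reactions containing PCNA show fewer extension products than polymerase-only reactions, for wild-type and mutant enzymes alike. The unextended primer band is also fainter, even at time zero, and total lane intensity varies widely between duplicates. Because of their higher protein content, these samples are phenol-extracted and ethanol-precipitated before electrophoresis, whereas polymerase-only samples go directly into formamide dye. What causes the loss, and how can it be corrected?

The DNA is most likely being lost during extraction and precipitation. A faint primer at time zero cannot reflect polymerase inhibition, and scattered duplicates are typical of uneven recovery. Short, dilute DNA precipitates poorly, small pellets are easily lost, and some material stays at the phenol interface.

1. Process every sample identically, without extraction. Stop with an equal volume of 95% formamide containing 20 mM EDTA, heat at 95 °C for three to five minutes, and load equal volumes. Usual amounts of PCNA and its loading proteins rarely disturb a urea gel.

2. If lanes smear or signal stays in the wells, digest the protein. Stop with EDTA in excess over magnesium, add SDS to 0.2% and proteinase K to 0.2 to 0.5 mg/mL, and incubate at 50 °C for 20 minutes before adding dye. Keep potassium-containing samples warm, since potassium precipitates SDS.

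3. If extraction is unavoidable, apply it to all samples. Include a labelled recovery oligo, shorter than the primer, in the stop solution. Precipitate with 20 µg glycogen, 0.3 M sodium acetate and three volumes of ethanol, chill, and spin at full speed for 30 minutes. Wash gently with cold 80% ethanol and avoid overdrying.

To confirm the cause, split one PCNA reaction and one polymerase-only reaction, loading half of each directly and extracting the rest. Both extracted halves should be weaker. If the directly loaded PCNA sample is also faint, check the wells, then incubate the substrate with each added protein separately to look for nuclease activity, or phosphatase activity if you use a 5′ radiolabel.

Quantify extension as products divided by products plus remaining primer within each lane. This may give rough estimates from the existing gels, but precipitation favours longer DNA, so repeat the comparison before drawing conclusions about PCNA.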